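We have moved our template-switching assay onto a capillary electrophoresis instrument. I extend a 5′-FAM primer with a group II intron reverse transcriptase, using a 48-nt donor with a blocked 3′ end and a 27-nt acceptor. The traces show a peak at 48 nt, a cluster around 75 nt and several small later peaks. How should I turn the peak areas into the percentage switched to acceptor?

Sequence the longer products first. Even precisely sized peaks can lack acceptor, because the enzyme can enter another blocked donor internally or terminally, and free primer can start at template ends.

Recover matching size fractions from a gel and amplify without requiring acceptor sequence. For each, find the share of all reads with a properly primed, complete donor copy (c), and with that copy continuing into acceptor (a). Using peak areas I and completed, unswitched area U, report 100 × Σ(I × a) / [U + Σ(I × c)]. This estimate is unvalidated, so cross-check against a no-acceptor trace.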